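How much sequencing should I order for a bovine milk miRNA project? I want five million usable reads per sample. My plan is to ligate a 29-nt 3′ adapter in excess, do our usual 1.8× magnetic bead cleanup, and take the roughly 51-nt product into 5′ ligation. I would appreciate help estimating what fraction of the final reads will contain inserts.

That fraction depends heavily on your cleanup, so fix it before ordering. A standard 1.8× SPRI step doesn't resolve 51 nt from 29 nt and recovers such short strands poorly. Any adapter that remains can join the 5′ adapter and consume reads.

Use isopropanol to set the cutoff while holding PEG at 7.5%, an approach that works for small RNA libraries.

1. Choose a level between the two half-recovery points. DNA of 58 nt is half captured near 39% isopropanol, whereas 30 nt takes about 53%. For your lengths, 47% is a reasonable start.
2. To 50 µl of ligation, add 121 µl of bead suspension containing 20% PEG and 152 µl of pure isopropanol. Keep the beads, wash and elute.
3. Because those DNA figures are only a guide for ligated RNA, first try adapter and a product-sized control individually, with your buffer and beads, at 44%, 47% and 50%. Quantify input and eluate on a fluorometer.

Go up if product is lost and down if adapter persists. Once separation is adequate, sequence a few libraries shallowly and order five million divided by their usable fraction.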